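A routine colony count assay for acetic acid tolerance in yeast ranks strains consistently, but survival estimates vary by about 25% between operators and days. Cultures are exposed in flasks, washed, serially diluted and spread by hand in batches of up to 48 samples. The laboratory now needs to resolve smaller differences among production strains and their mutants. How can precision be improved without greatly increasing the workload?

Start by making exposure time identical for every sample. In a batch of 48, acid keeps acting while samples wait to be washed, so operator speed probably affects survival. Stagger the starts and stop each exposure by diluting tenfold or more into buffer at about pH 6.5, which can replace the wash and its variable cell losses.

Next, standardise the challenge. Killing depends on undissociated acid, and near the pKa of 4.76, a shift of 0.1 pH unit changes that by roughly 10%. Prepare one batch of medium per study, set the pH after adding acid, and fix the temperature, cell density and growth phase.

Include a reference strain in every batch and analyse log survival relative to it, with day as a blocking factor. Run mutants alongside their parents, in random order, on at least three days. Multichannel dilutions and track plating will save time, but count 200 to 300 colonies in total per sample, since 100 colonies carry 10% sampling error alone.

To locate any remaining variation, have two operators process the same stopped sample. Disagreement points to dilution, clumping or plating, while agreement points to culture or exposure.

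For differences below about 10%, compete marked mutant and parent in one flask, with a marker swap, so that both experience identical handling.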